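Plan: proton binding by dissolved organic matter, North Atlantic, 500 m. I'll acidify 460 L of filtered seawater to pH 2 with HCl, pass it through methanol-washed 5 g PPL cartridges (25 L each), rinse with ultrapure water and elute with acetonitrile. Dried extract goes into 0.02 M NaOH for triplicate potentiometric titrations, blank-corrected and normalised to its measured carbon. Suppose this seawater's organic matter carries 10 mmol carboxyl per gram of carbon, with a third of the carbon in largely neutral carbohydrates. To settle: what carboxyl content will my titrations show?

I'll follow two molecules through this. A carboxyl-rich alicyclic acid is an anion in seawater, but at pH 2 it takes up protons, loses its charge and sticks to the PPL. It mostly stays through a brief rinse, leaves in the solvent, and ionises again in NaOH, ready to be titrated. A neutral carbohydrate hardly notices the acid. It stays hydrated, passes through the cartridge and goes to waste, taking its carbon out of my denominator.

How much does that matter? Each gram of original carbon carries 10 mmol of carboxyl. If I lose the carbohydrate third and keep the rest, that becomes 10 mmol on 0.67 g, or 15 mmol per gram. Normalising to measured carbon cannot undo this selection.

Could losing acids cancel it? Very polar ones escape, unacidified water releases some, and acetonitrile may leave others on the resin. But to return to 10, the retained non-carbohydrate material would have to be a third poorer in carboxyl than its source. A partial offset seems likelier.

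So I expect the titrations to read above 10, roughly 12 to 15 mmol per gram of carbon. That describes the extract, and I should report it as such, with carbon recovery and a carbohydrate measurement on the feed and flow-through.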